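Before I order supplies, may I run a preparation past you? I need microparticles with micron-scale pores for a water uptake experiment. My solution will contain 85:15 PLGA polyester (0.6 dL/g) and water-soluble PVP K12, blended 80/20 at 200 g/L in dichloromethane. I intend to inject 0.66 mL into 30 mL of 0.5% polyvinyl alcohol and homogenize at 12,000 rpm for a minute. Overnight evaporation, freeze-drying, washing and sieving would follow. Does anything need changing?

A batch thrown together with any handy volume could have pores far too fine and make this blend look unsuitable. With 80/20 PLGA/PVP in dichloromethane, that happens when the polymer solution is 1% of the bath volume, giving submicron pores, or 3% and above, giving small pores or none. Your 0.66 mL in 30 mL comes to 2.2%, inside the 2–2.5% range that produces micron-scale pores. Your polymer grades, concentration and mixing conditions also suit that result. Order the supplies and carry out the preparation exactly as you have written it.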